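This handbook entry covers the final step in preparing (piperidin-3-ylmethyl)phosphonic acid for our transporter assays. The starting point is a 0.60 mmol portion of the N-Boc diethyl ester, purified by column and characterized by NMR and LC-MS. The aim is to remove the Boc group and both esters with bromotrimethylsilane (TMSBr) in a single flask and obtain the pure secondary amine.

Most people first try TMSBr without base, trusting protonation to protect the amine. However, liberated ethyl bromide can still alkylate it at room temperature, and workup cannot reverse this.

1. Slurry the substrate in dry acetonitrile under nitrogen with 2.0 g of dry 3-mercaptopropyl silica (1.2 mmol/g) and 2.4 mmol of triethylamine. Include both, because base presumably helps the thiol trap ethyl bromide but alone could increase alkylation.
2. Add 4.8 mmol of TMSBr dropwise at 0 °C. The excess allows for consumption by silica.
3. Stir at room temperature until LC-MS confirms complete deprotection.
4. Filter off the trap, rinse with acetonitrile and evaporate. Wash the silica with aqueous methanol to recover product, and stir the residue in those washings for an hour to hydrolyze silyl esters.
5. Desalt by ion exchange, since triethylammonium resembles N-ethyl by NMR.
6. Assign any impurity 28 mass units heavier by its methylene signal, near 3.2 ppm for N-ethyl or 3.9 ppm for monoester.

Precedent is narrow and these amounts are provisional, so test a small portion first.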